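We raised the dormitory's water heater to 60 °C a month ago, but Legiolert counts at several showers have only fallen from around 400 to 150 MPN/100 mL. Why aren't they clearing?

Most likely the heat isn't reaching the showers, so Legionella survives in cooler pipework. Run an affected shower and measure the temperature at its outlet, the mixing valve's hot inlet and the loop return to separate these causes:

1. Mixing valves are sheltering it. If the inlet is hot, suspect biofilm in the lukewarm section downstream. Descale and disinfect the valves, and replace heads and hoses. A master mixer can keep the whole building tepid, but fit scald protection at outlets before raising it.

2. Circulation is poor. If inlets don't reach 55 °C within a minute, or returns are below 50 °C, check the pump, balancing and check valves.

3. Water is stagnating. If positives cluster in little-used areas, remove dead legs and flush twice weekly.

4. The supply is reseeding them. Look for a cool, sediment-filled tank bottom or cold water above 20 to 25 °C, and clean or insulate accordingly.

Paired first-draw and flushed samples will help confirm it, since a big drop after flushing points to the fixture. Before discarding the trays, have a few randomly chosen positive wells from each checked by L. pneumophila PCR, because other bacteria can give the same signal and inflate one shower's count even when the rest are real. Retest a few days after the work and again at a month. If confirmed counts persist, arrange professional system disinfection.

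Meanwhile, 150 MPN/100 mL is 1,500 per liter, above the common action level of 1,000, so fit Legionella-rated shower filters or close those showers without waiting for confirmation, and tell campus health and safety.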